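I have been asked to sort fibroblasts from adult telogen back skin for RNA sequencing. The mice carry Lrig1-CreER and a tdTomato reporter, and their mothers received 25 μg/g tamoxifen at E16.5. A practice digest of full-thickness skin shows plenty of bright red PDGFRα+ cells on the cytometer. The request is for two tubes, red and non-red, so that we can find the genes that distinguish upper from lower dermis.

I should split the red gate by Sca1 and examine sections before calling either tube a layer. Sparse induction of this driver marks mainly arrector pili and dermal papilla, but ours looks efficient. I therefore expect the red tube to hold those cells, papillary fibroblasts, many dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells from the fat. Digestion erases position, so sorting on colour alone would put deep cells into my "upper" sample unnoticed.

I will fix a strip of skin from each mouse and divide red PDGFRα+ cells by all PDGFRα+ cells in each compartment, keeping the sheath separate. An uninduced mouse will show any leakiness. On the sorter, I will collect Sca1+ and Sca1-negative fractions of each colour, using stained sections to judge how well these match depth. CD26 cannot rescue the upper gate, because it marks most adult reticular fibroblasts.

The reticular contribution is poorly quantified, so my own counts must decide how I describe the samples. Until then, the red tubes will say "Lrig1-traced".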